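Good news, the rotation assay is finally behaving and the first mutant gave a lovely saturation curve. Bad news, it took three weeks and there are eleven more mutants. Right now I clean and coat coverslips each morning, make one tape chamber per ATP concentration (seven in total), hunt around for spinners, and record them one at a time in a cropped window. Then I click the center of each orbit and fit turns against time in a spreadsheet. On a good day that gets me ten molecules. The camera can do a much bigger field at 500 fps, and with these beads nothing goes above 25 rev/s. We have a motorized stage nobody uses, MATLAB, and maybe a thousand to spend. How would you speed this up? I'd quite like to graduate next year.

Stop hunting for spinners: record whole fields and let MATLAB find them afterward. At 500 fps you have at least 20 frames per turn, so cropping buys you nothing.

Write the analysis first. Have it detect and track every bead, with one fixed rule for pauses. A map of each pixel's standard deviation over time makes moving beads easy to find. To separate rotors from wobblers, compute the two-sided power spectrum of x + iy and require an excess of forward over reverse power that almost no beads reach without ATP. The peak of that difference gives the speed. This also recovers rotors that look like blobs, where angle unwrapping loses turns. Have it show a page of orbits, traces and spectra for a quick check, and validate it against your first mutant's hand-analyzed movies.

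Don't require clear circles, since that can favor slow rotors. To see whether it does with your beads, compare spectral speeds of circles and blobs. If they differ, re-record the first mutant in whole fields too.

Next, run all seven ATP concentrations in one chamber. Exchange with about five chamber volumes, twice when going down in concentration, and include an ATP regenerating system. Start at saturating ATP to check activity, wash thoroughly, then work upward from the lowest, so the final point checks for rundown. Clamp the slide and you can follow the same molecules throughout. If exchanges strip beads off, use two or three chambers with one concentration in common.

Then have the stage revisit five to ten saved positions, using Micro-Manager if it supports your hardware. Record about 10 seconds per field at high ATP, and a minute or more at a lower frame rate where rotation is slow. Spend the money on a fast SSD and backup storage, since one megapixel at 8 bits and 500 fps is 5 GB per ten seconds. Check for dropped frames before scaling up.

Clean coverslips in weekly batches, and compare stored coated ones with fresh ones before batching that step too. Aim for 20 to 30 molecules per mutant across three chambers, with regular wild-type controls.

Allow two or three weeks for setup, then perhaps two or three days per mutant. If the proteins are already purified, that's about three months including repeats, which leaves time to write the thesis.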